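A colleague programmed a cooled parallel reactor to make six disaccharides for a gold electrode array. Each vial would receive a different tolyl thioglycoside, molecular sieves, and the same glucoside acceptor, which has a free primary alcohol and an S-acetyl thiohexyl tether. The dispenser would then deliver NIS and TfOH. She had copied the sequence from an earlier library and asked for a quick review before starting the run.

The dispensing order needs changing. Promoters that activate a thioglycoside probably also attack the tether's thioester, however remote it is. Dosing premixed vials can give almost no disaccharide, even with p-TolSCl/AgOTf in place of NIS/TfOH. Letting the donor consume the promoter first can restore yields to about 70%.

Give the acceptor its own reservoir and program this sequence, with equivalents based on donor:

1. Stir donor in dry dichloromethane (0.1 M) over activated 4 Å sieves for 30 minutes, then cool to −78 °C.
2. Dispense AgOTf (3 equivalents) in 1:1 ether/dichloromethane and wait five minutes.
3. Dispense exactly 1.0 equivalent of p-TolSCl. Calibrate this delivery, since any surplus will meet the acceptor.
4. Pause until TLC shows no donor.
5. Slowly deliver acceptor (0.9 equivalent), ramp to −20 °C over an hour, and quench with diisopropylethylamine once it is consumed.

The evidence covers few substrates, and each activated donor must survive the pause. Try one vial first, checking product mass and S-acetyl NMR signals.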